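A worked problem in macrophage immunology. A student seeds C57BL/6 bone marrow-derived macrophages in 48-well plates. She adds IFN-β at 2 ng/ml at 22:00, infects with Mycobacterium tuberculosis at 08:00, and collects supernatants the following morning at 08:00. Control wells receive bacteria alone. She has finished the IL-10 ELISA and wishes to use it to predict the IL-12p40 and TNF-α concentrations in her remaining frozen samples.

Such concentrations arise from two signals whose spacing matters. Interferon arriving within about 2 h of the bacteria lowers IL-12p40, largely through IL-10, and also lowers TNF-α. Interferon arriving 8–12 h ahead raises p40 and, more modestly, TNF-α, possibly by priming the cells. IL-10 increases in both cases, so its ELISA cannot predict the direction. With her 10 h lead, the student should expect both cytokines to exceed the controls.

Because this reversal has been tested only narrowly, she should verify it. She should treat wells 12, 10, 8, 4, 2 and 0 h before one shared infection, keeping washes and harvest identical. Dividing each concentration by its matched infection-only value, across independent repeats, locates where the ratio passes one. Simultaneous addition must suppress p40 in those same runs. Comparing these ratios with and without IL-10 signaling then tests its contribution.

The answer does not extend to bioactive IL-12p70, which should remain very low. Deleting the type I IFN receptor also needs its own prediction, as it lowers p40 when no IFN-γ is added.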